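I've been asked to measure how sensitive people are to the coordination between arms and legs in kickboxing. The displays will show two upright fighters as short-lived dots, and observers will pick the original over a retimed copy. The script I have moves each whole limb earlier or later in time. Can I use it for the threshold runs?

Whole-limb shifts would be a poor choice if I needed an inversion cost. In these displays they give similar thresholds either way up, and I would have to desynchronize joints within limbs to get the roughly twofold difference. But all my fighters are upright, and arm-leg coordination is the thing I'm measuring. The script alters that coordination while preserving each limb's own motion, which is just what I want. I'll keep it, vary the spread of shifts, and report the 75 percent correct threshold.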